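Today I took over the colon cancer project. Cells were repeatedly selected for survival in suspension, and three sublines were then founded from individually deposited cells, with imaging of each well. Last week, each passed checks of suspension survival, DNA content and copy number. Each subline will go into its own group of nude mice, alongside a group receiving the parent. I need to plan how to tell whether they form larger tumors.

My first thought is about what will be in the syringe. Selection seldom removes every ordinary cell, and a pool of survivors can keep its phenotype for months with plenty of them aboard. If those cells do better in the animal, the tumors get credited to the wrong population. For a pool, I would find a heritable marker, measure its frequency at injection and in every lesion, and confirm ancestry with a second marker.

Here, each subline began as one imaged cell after the last selection, and each has just been checked. They are also going into separate animals. There are no carried-over parental cells to overtake them, so a straightforward growth comparison will answer the question.

1. I will use the verified stocks at low passage and harvest all four cultures at similar density, confirming viability and freedom from mycoplasma.
2. I will set group sizes from the smallest difference worth detecting, randomize the mice, and inject equal numbers of viable cells at the same site.
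3. Someone unaware of the groups will measure tumors twice weekly until the planned or humane endpoint. Volume will be length × width² / 2.
4. I will report the proportion of mice that develop tumors, so that failures to engraft remain visible.
5. I will model log volume over time, accounting for repeated measurements within mice, and compare each subline with the parent, adjusting for the three comparisons.
6. I will show each subline's estimate and confidence interval separately, since adding mice does not add independent clones.

Agreement among the three would support an association between suspension survival and tumor growth in this line, though it would not prove causation. Disagreement would suggest that other clonal differences matter. Either way, I can assign each group's tumors to the subline injected, and I will book the animals as planned.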